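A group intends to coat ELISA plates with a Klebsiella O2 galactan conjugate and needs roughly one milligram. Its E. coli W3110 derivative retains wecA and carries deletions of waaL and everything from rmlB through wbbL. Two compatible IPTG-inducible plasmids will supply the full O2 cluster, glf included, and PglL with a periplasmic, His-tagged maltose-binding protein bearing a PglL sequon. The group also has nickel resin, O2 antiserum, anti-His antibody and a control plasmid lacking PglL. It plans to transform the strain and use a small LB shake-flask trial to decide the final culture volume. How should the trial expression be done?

After IPTG arrives, a galactan chain begins on the cytoplasmic face of the inner membrane, where WecA primes the lipid carrier. Does the deletion starve it of anything? The host loses its own glf, but the plasmid replaces it, and ordinary metabolism supplies UDP-galactose. The chain needs no rhamnose.

Next it must cross the membrane. The native wzx is gone, but the full O2 cluster brings its own Wzm/Wzt transporter. In the periplasm, no WaaL is present to divert the chain onto lipid A core, and PglL, which tolerates diverse glycans, can pass it to the exported carrier. The route has no evident gap.

What does the cell experience over the following hours? It is maintaining two plasmids while making membrane proteins and a secreted carrier, which favours moderate induction and a cooler incubation. Some carrier will probably remain unmodified, so total protein yield could overstate the conjugate.

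At harvest, some galactan will still be attached to lipid and could react with antiserum in a crude extract. Nickel purification should remove most of it, and the control lacking PglL will reveal any carryover. The reagents already in hand therefore suffice, and nothing argues for further strain engineering or an induction screen.

Grow about 50 mL each of the complete strain and the control in LB with both antibiotics, shaking at 37 °C to an OD600 near 0.6. Add about 0.5 mM IPTG and continue overnight at 30 °C. Purify both on nickel resin using the extraction intended for the final batch, then run the eluates on a stained gel with protein standards and blot with anti-His and O2 antiserum. A slower ladder or smear that reacts with both and depends on PglL identifies the conjugate.

Estimate the yield per litre from that shifted material alone, and scale the same conditions to a volume predicted to give about two milligrams, leaving room for losses.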